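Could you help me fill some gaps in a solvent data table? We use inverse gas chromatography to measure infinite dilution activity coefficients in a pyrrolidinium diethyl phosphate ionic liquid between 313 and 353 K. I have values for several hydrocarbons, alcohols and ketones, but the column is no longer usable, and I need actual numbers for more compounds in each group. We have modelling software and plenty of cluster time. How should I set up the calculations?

Use COSMO-RS, and choose its level separately for each solute family. Extra computing changes the bias without reliably shrinking it.

For hydrocarbons in this kind of liquid, start with the cheapest level, BP-SVP-AM1. Expect it to come closest, though still low. BP-TZVP runs lower, while BP-TZVPD-FINE can put alkanes about ten times too high. For alcohols, ketones and any ethers, start with FINE.

Results from different laboratories are mixed, so check those choices against your column data.

1. Prepare solutes and ions at all three levels, matching each parametrization. BP-SVP-AM1 needs AM1 geometries followed by BP/SVP COSMO single points.
2. If the ions are separate components, halve the predicted activity coefficients to reach the experimental ion-pair basis, unless your software already has.
3. Within each family, calculate the mean and root mean square of ln(predicted/measured). The mean shows the bias, and the smallest root mean square identifies the level to use.

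Keep your measured entries, and label the predictions. Even the best level may miss by a factor of two.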